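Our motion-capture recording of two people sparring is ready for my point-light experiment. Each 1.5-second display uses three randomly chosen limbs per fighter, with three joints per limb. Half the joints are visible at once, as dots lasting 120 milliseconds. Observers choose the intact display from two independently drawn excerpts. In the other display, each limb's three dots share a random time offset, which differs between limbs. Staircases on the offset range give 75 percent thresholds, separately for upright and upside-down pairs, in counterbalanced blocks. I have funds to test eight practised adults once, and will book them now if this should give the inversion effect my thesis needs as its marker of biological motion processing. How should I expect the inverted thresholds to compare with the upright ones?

Inversion will raise thresholds only if observers solve your task using something that depends on orientation. Sparse, short-lived dots might prevent that by making the fighters unrecognisable, but nine dots are visible at once, 120 milliseconds is enough to signal motion, and each display allows about twelve successive samples. Practised observers should cope. Eight people is also reasonable for a large effect, since each provides their own comparison and counterbalancing spreads learning across orientations.

The harder question is what distinguishes your two displays. When three joints share an offset, the limb makes a perfectly natural movement, merely earlier or later. Its segment lengths, flexion and acceleration under gravity all survive. Any mechanism that recognises upright limbs therefore gets equally good input from both alternatives, and impairing it by inversion need not change the choice.

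That leaves timing between limbs. Knowledge of upright bodies could help there, but randomly selected, flickering limbs give a weak impression of whole-body posture, and sparring lacks the fixed phase relations of walking. Independent excerpts also prevent direct comparison of poses. What remains readily available is whether limbs start, stop and travel together. When a fighter lunges, offsets make one cluster of dots move before the others, and that loss of common motion is equally visible upside down. Your staircases could thus converge nicely while bypassing the upright advantage.

Giving each joint its own offset would change this. The elbow would no longer move appropriately for the shoulder and wrist, so recognising a natural limb would help identify the intact display, giving inversion something to disrupt.

I would expect inverted thresholds close to upright ones, with a serious risk of no usable inversion effect. I am moderately confident, since some whole-body contribution remains possible. Hold the bookings, add a condition that offsets joints independently within each limb, and pilot both versions in both orientations on yourself and a colleague. Spend your eight sessions on the version that shows a clear inversion cost.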